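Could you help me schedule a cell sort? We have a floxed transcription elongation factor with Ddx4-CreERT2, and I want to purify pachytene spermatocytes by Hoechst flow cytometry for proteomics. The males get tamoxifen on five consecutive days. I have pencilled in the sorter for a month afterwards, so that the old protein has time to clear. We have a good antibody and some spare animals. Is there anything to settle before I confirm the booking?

A sorter can only recover cells that are still there, and spermatocytes deprived of an essential protein may be gone within a week. They can clear the protein in days without dividing. If they then die and their deficient precursors stall, your pachytene gate at one month will mainly contain cells that avoided deletion, and their proteome could look quite normal. Hold the booking until you have done the following.

1. Take testes 0, 2, 4, 6 and 8 days after the fifth injection, from knockouts and injected controls. With few spare males, keep the first three dates. Expect a narrow window if the constitutive mutant loses germ cells.

2. Section the tissue and count pachytene cells per tubule, since gate percentages shift whenever other populations change. Stage with peanut agglutinin, mark mid-to-late pachytene with SYCP3 and H1t, and use TUNEL to see where death occurs.

3. Add your antibody and record the negative fraction for zygotene and pachytene separately.

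4. Multiply the target count by its negative fraction to estimate usable yield. Book the sorter for the earliest day when most target cells lack the factor and counts are about normal. This decision matters most, because chasing the last positive cells can cost you the ones you need.

5. Look for selection. If pachytene counts and their negative fraction fall together while zygotene cells stay negative, suspect death or an upstream block. Fix some tissue from every sorted mouse to check its depletion.

6. Work backwards when interpreting the proteome. Pachytene takes about a week, so late pachytene cells sorted early probably passed through zygotene with the factor present. Check this in your day 0 sections.

I would provisionally reserve day 2, though the evidence behind that date is slim. A stable protein or surviving mutant cells could justify going later, so keep sampling if numbers hold and depletion continues to rise.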